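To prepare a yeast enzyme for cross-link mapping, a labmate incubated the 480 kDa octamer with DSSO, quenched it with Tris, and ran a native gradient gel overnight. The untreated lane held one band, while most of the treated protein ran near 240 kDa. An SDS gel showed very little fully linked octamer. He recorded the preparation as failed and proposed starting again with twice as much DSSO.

Keep the batch, and compare it with untreated enzyme by size-exclusion chromatography. Load similar concentrations in physiological buffer on one column that resolves 240, 480 and 960 kDa. DSSO can leave a loosely joined complex assembled in solution yet liable to split during native electrophoresis, though how commonly is unknown. If the peaks coincide, collect the treated peak and digest it. Otherwise, save well-separated octamer fractions, discarding only if too little remains. Scarce fully linked octamer may reflect a small or lysine-free interface, and doubling the reagent cannot supply missing residues.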